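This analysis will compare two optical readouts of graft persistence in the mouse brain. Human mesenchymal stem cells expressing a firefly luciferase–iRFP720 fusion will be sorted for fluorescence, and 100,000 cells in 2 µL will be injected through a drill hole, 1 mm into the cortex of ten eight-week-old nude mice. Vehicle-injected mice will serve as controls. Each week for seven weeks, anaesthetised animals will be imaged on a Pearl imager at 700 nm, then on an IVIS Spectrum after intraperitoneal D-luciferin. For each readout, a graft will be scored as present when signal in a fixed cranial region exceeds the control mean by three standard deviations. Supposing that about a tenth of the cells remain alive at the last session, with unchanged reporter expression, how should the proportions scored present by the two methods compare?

Let's begin with roughly 10,000 living cells, each carrying both reporters in equal amounts. Equal amounts need not give equal detection, because each threshold depends on how much that method's background varies among control mice.

For bioluminescence, we have almost no background, since mouse tissue does not light up with luciferin. Scalp and skull absorb some light, and the blood–brain barrier limits substrate delivery. Even so, a rough detection limit for a shallow, well-expressing graft is hundreds to a few thousand cells. We would need several times to tens of times less signal to lose ours.

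For fluorescence, we illuminate the whole head. Near-infrared light penetrates well and nude skin helps, but scalp, skull and the healed wound all contribute autofluorescence and scattered excitation light. Our graft is a tiny source beneath them, averaged over a fixed cranial region, and iRFP720 is a fairly dim protein that also depends on available biliverdin. A longer exposure raises the background along with the signal and does nothing about differences between animals. A rough practical limit here is several tens of thousands to 100,000 cells. The starting graft may clear that, but a tenth of it probably will not. Sorting shows that the cells are bright in a cytometer, which says little about contrast through a head.

Could fluorescent debris from dead cells make up the difference? It would have to retain several times the survivors' fluorescence for weeks, which is unlikely as macrophages degrade it.

We should therefore expect bioluminescence to score most or all of the ten mice as present at week seven, and fluorescence to score few or none. That gap would reflect sensitivity, so a negative Pearl image would not mean that the graft had gone. We should use bioluminescence for persistence, establish both limits with implanted doses spanning about 1,000 to 100,000 cells, and confirm survivors by histology.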